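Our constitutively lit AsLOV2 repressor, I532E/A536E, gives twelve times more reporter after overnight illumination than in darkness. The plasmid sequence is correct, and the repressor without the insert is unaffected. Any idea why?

My best bet is that your mutant still switches. I532E/A536E destabilises Jα docking, but leaves the flavin and Cys450 intact, so the domain still photocycles. In a fusion, the helix may remain partly docked, and light can also act through the A'α helix and the core. In a strong switch with reporter accumulating overnight, that can leave a response of tenfold or more. The unaffected insert-free repressor makes heating or a general effect on the reporter unlikely.

I'd consider these causes, in order:

1. The mutations only partly mimic the lit state. How well they lock varies between constructs, so compare the mutant's dark reporter level with illuminated wild type and a no-repressor control. If the mutant still represses well in darkness, it isn't fully lit, assuming light normally inactivates your construct. Try I539E, alone or added to your pair, or truncate Jα, bearing in mind that truncation also changes the insertion geometry.
2. Light lowers the amount of repressor or damages it. An already destabilised fusion may be degraded faster when lit, or be oxidised by its own flavin, and the insert-free control would miss both. Blot light and dark samples. If the protein disappears, or the effect keeps growing at doses that already saturate the wild type, use dimmer, pulsed light.
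3. The prep contains a little wild-type plasmid. Sanger or consensus sequencing can miss a few percent, which could be enough to repress in darkness in a transient transfection. Retransform and prepare DNA from a single colony.

For the next run, put the wild type, a fresh prep of your mutant, the insert-free repressor and a no-repressor control side by side, in darkness and at three light doses. Include two or three DNA amounts, because repression is nonlinear and a modest change in activity can produce a twelvefold change in reporter.

If you can make one more construct, add Q513L to your double mutant to disrupt the relay from flavin to Jα. I'd choose it over C450A because cysteine-free LOV domains can still signal through flavin photoreduction. Losing the response would implicate residual switching, provided the protein still represses. A remaining response is less conclusive, because Q513L doesn't lock every fusion, so check it alone in your repressor before ruling switching out.

If no mutant gives a flat response, use a DNA-binding-dead repressor as your fully derepressed reference.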